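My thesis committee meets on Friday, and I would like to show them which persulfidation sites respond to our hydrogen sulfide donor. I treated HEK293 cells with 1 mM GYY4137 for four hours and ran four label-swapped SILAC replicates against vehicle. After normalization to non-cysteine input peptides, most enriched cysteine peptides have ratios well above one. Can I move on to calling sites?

Four hours of slow release is the important detail, and your ratios already show induction. Brief pulses of NaSH or Na₂S are the treatments that can leave sites flat and need piloting beside polysulfide. That concern does not apply here, so go ahead.

Keep peptides measured in three or more replicates, run a one-sample t-test on their log ratios, and list those reaching 1.3-fold with p ≤ 0.05. Because labs get differing results with sulfide donors, verify that both label orientations agree, and present the sites as responses under your conditions.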